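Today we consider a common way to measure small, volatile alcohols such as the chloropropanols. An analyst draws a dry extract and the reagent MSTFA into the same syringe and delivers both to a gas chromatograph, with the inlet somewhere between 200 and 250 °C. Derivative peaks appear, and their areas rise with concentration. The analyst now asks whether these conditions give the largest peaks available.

Notice that the reagent boils near 130 °C, far below the temperature of the place where it must react. Carrier gas probably carries it off before the work is done. Yet a very cold liner slows the reaction and transfers the products badly. For chloropropanols, the compromise lies around 100 °C.

To find yours, heat equal volumes of standard and MSTFA at 70 °C for an hour under an intact septum. Then co-inject underivatized standard and reagent about four times at each of several temperatures surrounding 100 °C. Divide those areas by the heated standard's area, allowing for the amounts injected, and choose by the yield and precision of your limiting analyte.

Do not be surprised if over half the possible signal is still missing. You can recover some by starting at 60 °C, warming at 2 °C/s to 250 °C and allowing 120 seconds splitless. Labeled analogues, added before extraction, correct for the remaining shortfall. Laboratories do not all agree on this behavior, so repeat the scan for your own analytes and liner.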